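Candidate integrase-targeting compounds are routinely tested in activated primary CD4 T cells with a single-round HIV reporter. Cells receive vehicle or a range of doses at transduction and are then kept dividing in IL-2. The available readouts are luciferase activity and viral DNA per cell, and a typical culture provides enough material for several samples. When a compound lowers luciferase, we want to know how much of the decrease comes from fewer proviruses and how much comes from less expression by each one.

Take the integration measurement around day 3. Waiting a week for unintegrated DNA to clear gives the culture time to change composition. Cells expressing even a single-round reporter appear to be outgrown, whereas cells with silent proviruses persist. Vehicle cultures therefore lose copies faster than cultures given a silencing compound, and real inhibition can vanish or look reversed.

1. Include vehicle, the compound series and a raltegravir series at matched multiples of each IC50. Raltegravir shows what reduced integration alone looks like, although high doses can also leave quiet, stable proviruses.
2. Sample around day 3 and run nested Alu-LTR qPCR, normalized to a single-copy gene. Total DNA qPCR and DNA imaging would also count unintegrated forms. Call the integrated copies per cell I(d,t), for dose d and day t.
3. Measure luciferase per unit protein in that same harvest, so that both readouts describe one population.
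4. Fit the dose-response to I(d,3)/I(0,3). Divide vehicle-normalized luciferase by this ratio to estimate relative expression per provirus.
5. Keep the cultures growing and repeat Alu-LTR qPCR around day 7. This sample tests for selection. It cannot replace the early one, because even an integration-specific assay cannot count proviruses that have been lost.
6. Calculate retention, R(d) = I(d,7)/I(d,3), and then R(d)/R(0). The latter is the factor by which the late harvest inflates residual integration. Any effect of retargeting on Alu-LTR detection should largely cancel within each dose.
7. If that factor rises with dose, report late counts as persisting proviruses, and late expression per copy as applying only to survivors. If retention is similar across doses, late harvests are acceptable.

The supporting evidence comes from few donors, and outgrowth is inferred. Check retention in each donor, and do not rely on normal cell counts to exclude selection. Day 3 may itself include some selection, so add neighboring days when precision matters.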